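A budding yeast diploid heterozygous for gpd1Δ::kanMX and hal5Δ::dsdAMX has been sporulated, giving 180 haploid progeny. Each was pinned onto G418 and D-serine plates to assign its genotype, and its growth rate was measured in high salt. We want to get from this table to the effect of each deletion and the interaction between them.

The natural first move is to group strains by plate growth and compare means. However, D-serine selection depends on uptake and nitrogen source, and can misclassify far more strains than antibiotics do.

Suppose alleles are balanced and calls flip randomly with probability e. If true carriers average A and noncarriers B, the scored groups average (1 − e)A + eB and (1 − e)B + eA. Their difference is (1 − 2e)(A − B). This holds in both GPD1 backgrounds, so the interaction shrinks equally: one miscall in ten costs a fifth. Errors tied to fitness can even create interactions.

Meanwhile, the apparent carrier frequency is (1 − e)/2 + e/2 = 1/2, so segregation reveals nothing. Parental controls test only two backgrounds.

We therefore need independent evidence from DNA. Type every phenotyped stock at HAL5 by colony PCR, combining flanking, cassette and native-gene primers so that the alleles give different product sizes. Include both parents and a no-template control. Retest disagreements from single colonies, and analyze only resolved calls. Typical values of e are poorly established, so estimate yours from the confirmed disagreements.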